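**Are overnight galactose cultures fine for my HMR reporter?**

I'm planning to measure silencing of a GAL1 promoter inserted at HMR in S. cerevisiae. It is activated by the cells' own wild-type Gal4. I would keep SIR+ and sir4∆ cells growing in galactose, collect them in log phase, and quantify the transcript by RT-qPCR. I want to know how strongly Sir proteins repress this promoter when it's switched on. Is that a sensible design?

**Best answer:** Yes. Continuous growth misleads when abundant T7 polymerase is the probe at HMR, where repression of about 200-fold at two hours of induction looks like about 2.5-fold. Your promoter runs on wild-type Gal4, and it behaves differently. It is unrepressed during the first hour and only about twofold repressed later, so early sampling would uncover no strong block. Harvest both strains at the same density, normalize to ACT1, and divide sir4∆ by SIR+. Expect weak silencing, accept it as real, and go ahead with your overnight cultures.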